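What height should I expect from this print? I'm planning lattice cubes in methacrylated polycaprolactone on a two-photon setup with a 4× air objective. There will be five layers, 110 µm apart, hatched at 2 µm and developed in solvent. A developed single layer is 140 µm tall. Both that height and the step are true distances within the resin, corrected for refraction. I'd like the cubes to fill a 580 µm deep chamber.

Best answer: With an air objective, many people would query the mismatch between stage travel and focal travel, but you have corrected for that.

Four steps plus one layer gives 580 µm, provided that the stack comes through development unchanged. That proviso is untested, since you are predicting a composite object from one of its pieces. When each piece is tough at its heart and fragile at its boundary, adding up the dimensions says little about what will remain after a wash.

Your layers share just 30 µm, all of it far from the focal planes. I suspect that the cubes will fall short of the chamber's depth, perhaps with skewed or lost tops. The related lactide-caprolactone resin does this at 4×, probably because only the middle of each voxel crosslinks firmly. Its usable step is about five times smaller than single layers indicate, and neither more power nor a slower scan makes wide steps work. That evidence covers one resin and lens, so it tells you where to search and can't give you a final height.

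To get one, print blocks designed to be 580 µm tall at steps from 10 to 110 µm, trying several powers and speeds. Keep your hatching, substrate and development the same. Image them from the side and plot measured height divided by design height against step. Take the largest step that reliably gives intact blocks with a ratio near one, and increase scan speed if the job is too slow. Finally, compare a real cube before and after development.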